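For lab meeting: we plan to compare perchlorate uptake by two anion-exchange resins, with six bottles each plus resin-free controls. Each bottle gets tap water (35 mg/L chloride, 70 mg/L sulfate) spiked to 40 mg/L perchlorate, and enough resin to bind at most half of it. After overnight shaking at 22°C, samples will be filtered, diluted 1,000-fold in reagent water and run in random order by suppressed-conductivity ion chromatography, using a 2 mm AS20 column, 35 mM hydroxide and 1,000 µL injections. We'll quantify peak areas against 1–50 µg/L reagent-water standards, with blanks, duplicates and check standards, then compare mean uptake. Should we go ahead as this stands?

Let's start with what reaches the detector. We spike at 40 mg/L and the resin can remove at most half, so after dilution we expect 20 to 40 µg/L. That sits comfortably within our standards and is easily measured with a 1,000 µL injection. Neither resin can strip the solution bare, so we won't be comparing two non-detects.

Next we have the matrix, since a large injection on a narrow column can let other anions distort the perchlorate peak. But we dilute those too, to 35 µg/L chloride and 70 µg/L sulfate. These are far too low to overload the column, and both elute well ahead of perchlorate, so reagent-water standards are a fair match.

The resins also put things into the water. Each bound anion releases a counterion, but we have only about 0.4 meq/L of perchlorate and 1.5 meq/L of sulfate to exchange, so any added chloride remains trivial after dilution. Organic leachables get the same thousandfold dilution, and amines from the resin would not be retained like perchlorate. Sulfate will compete for sites, but both resins face the same water, and that competition is part of the uptake we want to compare.

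Could we lose perchlorate elsewhere? It is nonvolatile, and appreciable biological reduction is implausible overnight in aerated tap water. Any loss to bottles or filters would show in the resin-free controls. Overnight shaking may not bring both resins to equilibrium, but it still gives us a fair comparison of overnight uptake. Dilution error will show in the scatter among our six bottles, while random order and check standards cover instrument drift.

None of these poses a material risk to the comparison, so we should go ahead as planned.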